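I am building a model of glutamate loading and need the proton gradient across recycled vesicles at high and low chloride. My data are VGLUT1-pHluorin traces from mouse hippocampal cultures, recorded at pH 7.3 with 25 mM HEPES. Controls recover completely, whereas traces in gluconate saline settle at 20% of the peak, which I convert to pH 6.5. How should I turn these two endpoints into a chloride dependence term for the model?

Your low-chloride vesicles closed around gluconate plus 25 mM HEPES, and that mixture may be what sets the value of 6.5. With little chloride inside, the pump appears to deliver only a limited number of protons, so stronger buffering leaves a higher final pH. Controls finish acidifying regardless, which is why equal HEPES does not protect the comparison. Your term could end up describing your saline recipe.

Before fitting the model, record in chloride, gluconate and methanesulfonate, which does not buffer, at both 5 and 25 mM HEPES. Scale each trace from baseline to the end of stimulation and fit an exponential with a free plateau. For rates, apply pH 5.25 MES saline immediately after the train and fit the decay of the fluorescence that escapes quenching.

Expect the plateau to vanish in methanesulfonate or low HEPES while acidification stays slow. In that case, make the acidification rate depend on chloride and represent luminal buffering separately. Label pump stalling as an assumption, since that mechanism is inferred from limited evidence.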